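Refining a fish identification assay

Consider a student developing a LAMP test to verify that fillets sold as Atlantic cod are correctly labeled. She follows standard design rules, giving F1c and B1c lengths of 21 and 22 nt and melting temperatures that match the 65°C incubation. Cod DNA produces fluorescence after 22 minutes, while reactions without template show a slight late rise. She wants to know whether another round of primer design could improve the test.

A productive second round goes well below the standard lengths. Stems of about 12-17 nt often make LAMP faster or cleaner, an advantage that a search near 21 nt cannot reveal. The likely reason is that a hairpin closes more readily than two separate strands pair, making some bases dispensable.

The student should build a series in which F1c and B1c lose 5′ bases together while all other sequences stay fixed. Suitable steps are approximately 17, 15-16, 14 and 12 nt, corresponding to isolated stem Tm values near 57, 52, 47 and 40°C. Further trimming tends to cost speed.

After checking the whole inner primers for dimers, she incubates replicate positives and blanks for 90 minutes. Every step needs testing because the response is irregular and differs between sets. She groups pairs by their worst blank and chooses the fastest in the cleanest group, which may be slightly shorter than the fastest overall.

Since these guidelines are not widely validated, she then tests about 20 negatives and measures the detection limit in fillet extract.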